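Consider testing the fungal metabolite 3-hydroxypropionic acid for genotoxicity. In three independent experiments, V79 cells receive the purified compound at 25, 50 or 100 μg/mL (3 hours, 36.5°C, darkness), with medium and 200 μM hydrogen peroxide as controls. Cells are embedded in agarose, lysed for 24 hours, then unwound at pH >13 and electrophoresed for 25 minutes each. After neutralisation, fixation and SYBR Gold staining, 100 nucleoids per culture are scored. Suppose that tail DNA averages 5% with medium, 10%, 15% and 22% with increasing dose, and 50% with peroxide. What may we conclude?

I start with what the alkaline comet assay was built on: mammalian cells that lyse readily, have no wall and contain long DNA with few alkali-labile sites. V79 fibroblasts have those properties, and 5% tail DNA with medium against 50% with peroxide shows a useful working range. Only the purified compound is fungal, so its origin doesn't affect lysis.

Could acidity explain the damage? At about 90 g/mol, the top dose is 1.1 mM. I would need a substantial pH fall or osmotic rise to suspect an artefact, and that concentration should cause neither in normally buffered medium.

Could I be seeing DNA from dying cells? No viability result is given, so I can't exclude a contribution. However, the exposure lasts only three hours, and the rise is moderate and graded, beginning near 0.3 mM. Extensive killing seems the less likely explanation, though I would report viability alongside the result.

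I conclude that 3-hydroxypropionic acid gives a concentration-dependent positive comet response in V79 cells under these conditions, reaching about 4.4 times background. That is evidence of in vitro genotoxicity in the form of strand breaks or alkali-labile sites. It doesn't establish direct reaction with DNA, lasting mutations or a hazard in animals.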